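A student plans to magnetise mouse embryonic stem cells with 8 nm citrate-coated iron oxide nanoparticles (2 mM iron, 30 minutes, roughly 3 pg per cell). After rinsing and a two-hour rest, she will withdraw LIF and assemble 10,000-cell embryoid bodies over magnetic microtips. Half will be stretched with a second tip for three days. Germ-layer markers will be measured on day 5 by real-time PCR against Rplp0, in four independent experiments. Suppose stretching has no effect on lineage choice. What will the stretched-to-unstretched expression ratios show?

Let's write down what we are dividing: each marker relative to Rplp0 in stretched bodies, over the same quantity in unstretched bodies. Both groups share the nanoparticle loading, rest, LIF withdrawal, starting cell number and magnetic assembly. Both will differentiate, so markers may change greatly from day 0, but only a difference between the groups moves our ratio.

Does the iron really cancel? Particles degrading in lysosomes could release iron and affect oxidative stress or differentiation. However, roughly 3 pg per cell is a modest load, and it is the same in both groups. The second tip would have to change what that iron does. A static field doesn't heat the particles or appreciably alter their chemistry, and the controls already sit over a magnetic tip, so we have little reason to expect that.

What about shape? A body of 10,000 cells is roughly a few hundred micrometres across and may develop oxygen gradients as it grows. Stretching could shorten the diffusion path, but even a 50% elongation at constant volume narrows it by only about 18%. That might nudge hypoxia-responsive genes, but it is unlikely to shift a panel of germ-layer markers much without changing lineage choice, which we have supposed is unaffected.

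Finally, we can look at the denominator. To create a false twofold change, Rplp0 would have to move by about one cycle at equal RNA input. It encodes a ribosomal protein and is a sensible reference for bodies of the same age in the same medium. Such a shift is unlikely, and it would push all the markers in the same direction.

So we should expect ratios scattered around one for ectoderm, mesoderm and endoderm markers, with ΔΔCt values near zero and no consistent direction across the four experiments. Weakly expressed markers will scatter the most.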